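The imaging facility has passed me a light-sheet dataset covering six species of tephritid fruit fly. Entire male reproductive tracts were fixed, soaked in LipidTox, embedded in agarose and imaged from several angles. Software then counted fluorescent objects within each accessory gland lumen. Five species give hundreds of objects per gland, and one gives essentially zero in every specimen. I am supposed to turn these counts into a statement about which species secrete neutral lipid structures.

The microscope sections these glands optically, but the dye still had to cross real tissue. One species can have a wall that excludes dye even when its relatives stain well. More angles, more specimens or a lower threshold cannot recover objects that were never labeled, and stained droplets in the wall would not prove entry. I will treat the zero as unknown. The five clear positives stand.

1. I will collect mature virgin males of the dark species and inspect their glands, preferably alive, by bright-field and differential interference contrast (DIC). Packed globules would suggest poor dye access, although DIC cannot tell me that they are lipid.

2. The decisive step is to open the wall. I will fix glands for 20 minutes in 4% paraformaldehyde, puncture them and stain with LipidTox at 1:50 in PBS for an hour before embedding. I will avoid detergents and solvents because they can extract lipid.

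3. I will puncture a positive species alongside to check that its structures survive. For every gland, I will verify in transmitted light that secretion remains and image near the opening, since a drained gland would also count as zero.

4. I will stain further opened glands with LysoTracker Deep Red at 1:100 for an hour. It is not lipid-specific, but it checks for failure of the first dye. The positive species will show whether it labels these structures in tephritids.

5. I will score present if luminal structures stain for neutral lipid. I will score absent if exposed contents are negative with both dyes and DIC finds nothing resembling the positives. Conflicting results remain unknown.

My report will list the intact, opened, DIC and second-dye findings. Little is known about how often walls exclude dye, so comparing my own intact and opened glands is the check. Even a confirmed negative leaves polar or finely dispersed lipid possible.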